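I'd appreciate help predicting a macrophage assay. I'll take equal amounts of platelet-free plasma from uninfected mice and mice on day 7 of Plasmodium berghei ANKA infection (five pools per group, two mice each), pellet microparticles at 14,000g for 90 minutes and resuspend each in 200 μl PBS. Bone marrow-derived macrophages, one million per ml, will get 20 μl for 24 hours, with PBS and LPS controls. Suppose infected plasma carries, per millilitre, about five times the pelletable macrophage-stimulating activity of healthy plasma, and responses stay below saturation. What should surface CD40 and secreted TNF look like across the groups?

The dose here is matched by starting plasma volume, so each well receives a tenth of the pellet from the same amount of plasma. Infected mice will probably contribute more particles, and a stronger response could reflect their number, their individual potency or both. That would matter for a claim about potency per particle. Your prediction concerns activity per millilitre of plasma, however, and particle abundance is part of that quantity. Dosing by volume is the right comparison, and the infected wells will receive about five times the stimulus.

PBS wells should show baseline CD40 and little or no TNF. Healthy-plasma microparticles should give values near baseline or modestly above it. Infected-plasma microparticles should give clearly higher CD40, seen as greater median fluorescence and probably more positive cells, along with clearly more secreted TNF. LPS should strongly induce both and will probably give the largest response, depending on its dose.

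If the response is roughly linear, the increase over PBS should be about five times as large for infected as for healthy preparations. The raw fold difference will probably be smaller for CD40, since resting macrophages already express some, while TNF may show a sharper contrast from its low baseline. Treating the five pools per group as your replicates, expect infected above healthy on both readouts, with healthy at or somewhat above PBS.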